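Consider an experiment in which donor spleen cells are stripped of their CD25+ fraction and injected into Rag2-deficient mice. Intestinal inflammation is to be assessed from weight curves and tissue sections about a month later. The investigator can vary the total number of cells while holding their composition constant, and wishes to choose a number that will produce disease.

Begin with what each animal receives. For any population, the number delivered equals the total dose multiplied by that population's fraction. CD4+CD25− cells make up roughly 15% of this suspension, so:

0.15 × 20 million = 3 million

0.15 × 40 million = 6 million

Next, ask what accompanies them. CD25 depletion leaves B cells behind, along with Foxp3+ regulatory cells that do not display CD25. When both are present, about 6 million conventional CD4 cells result in protection, whereas 2–3 million do not. Hence the smaller dose causes severe colitis and the larger prevents it, a difference that percentages cannot reveal. Greater conversion of conventional cells into Tregs may be responsible, but that is unproven.

Since protection needs all three populations, removing B cells restores disease at the higher T cell number. This is also why purified CD4 transfers are a poor guide.

These figures apply to specific pathogen-free C57BL/6-background hosts, and other hosts or intermediate doses call for histological confirmation. Set humane endpoints and inject 20 million cells intravenously. For more T cells, deplete B220+ cells too, then count out 20 million.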